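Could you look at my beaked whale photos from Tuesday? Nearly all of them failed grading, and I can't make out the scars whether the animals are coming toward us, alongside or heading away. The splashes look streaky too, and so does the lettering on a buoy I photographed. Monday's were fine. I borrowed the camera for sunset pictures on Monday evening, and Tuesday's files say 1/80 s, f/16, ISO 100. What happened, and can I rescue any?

I can't see the photos here, but those settings point to motion blur, almost certainly because the camera was still set up for Monday's sunset. At 1/80 s, the movement of the whales, the boat and a long lens smears fine detail. The streaky buoy lettering fits camera movement, and explains why the animals' angle made no difference.

Most of the frames are probably beyond rescue for scar matching. Go through each burst at full size anyway, since one sometimes catches a steady moment, especially at shorter focal lengths. A large notch or bold patch may still identify a well-known whale, but have a second person confirm it and keep failed frames out of mark-recapture analyses. Mild sharpening on copies is fine, but avoid AI deblurring, which can invent convincing scars. Keep the originals, as they still document the encounter and may show group size and calves, and ask whether anyone else aboard took pictures or video.

For the next trip, use manual mode at 1/2000 s and about f/8, with Auto ISO, continuous autofocus and burst shooting. In dull light, open to f/5.6 and let the ISO reach 3200 or 6400 before dropping below 1/1000 s, because grain hides fewer scars than blur does. Check that exposure compensation, white balance and stabilization weren't changed for the sunset too.

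Before leaving the harbor, photograph some lettering at a typical whale distance and zoom in. If it's crisp, you've fixed the problem. If it's still soft at 1/2000 s, check that the lens is switched to autofocus and free of salt, then try another lens.

If the camera has a custom mode, save the survey settings there, so that one turn of the dial restores them after anyone borrows it.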